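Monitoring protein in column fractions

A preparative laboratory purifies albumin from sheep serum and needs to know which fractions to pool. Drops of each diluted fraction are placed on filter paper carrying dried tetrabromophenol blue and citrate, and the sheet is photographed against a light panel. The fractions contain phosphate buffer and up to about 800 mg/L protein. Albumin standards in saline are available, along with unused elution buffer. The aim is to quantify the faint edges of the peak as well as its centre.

It is natural to prepare such papers at pH 3, as for dipsticks, because the unbound dye then stays yellow. On cellulose, however, a buffer one unit higher can give a calibration two to three times as steep. The reason is unsettled, although a wet spot need not share the pH of its stock buffer.

Begin with 100–250 mM citrate at pH 4 and 5–10 mM dye, dried in separate applications. In a single session, calibrate in triplicate at pH 3, 4 and 5, recording the red channel after 15 minutes. Judge each by slope, linear range and detection limit (3.3 times the intercept's standard deviation, divided by the slope magnitude). Blank colour alone disqualifies nothing.

Buffer strength is a compromise. Surplus citrate suppresses the response, while too little lets the phosphate take control and inflates readings. Compare standards in saline and elution buffer. If they disagree, try 500 mM citrate or return to pH 3, then recheck the pH choice. These starting values have a narrow evidence base, so verify recovery from spiked fractions.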